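A yeast geneticist naturally assumes that a nuclease that keeps cutting a chromosome will kill the cell. Near a dispensable chromosome end, however, fission yeast can lose the target, acquire a new end and carry on growing. Scored by killing, an efficient enzyme looks useless.

A biochemist may similarly reject AirID, an enzyme that attaches biotin to nearby proteins, because it does not detectably label itself. It labels other substrates, and possibly just offers no accessible lysines of its own. Both assays report an activity only when some further circumstance cooperates. Users planning work like the following should keep this in mind.

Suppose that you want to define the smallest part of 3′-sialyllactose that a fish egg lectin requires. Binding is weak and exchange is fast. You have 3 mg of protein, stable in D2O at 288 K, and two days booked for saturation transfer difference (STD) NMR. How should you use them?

It is tempting to record one spectrum and cross off the unresponsive residues, but that again relies on a further circumstance. A cut must prove lethal, an enzyme must accept its own label, and a bound sugar must present a resolved, nonexchangeable proton to the protein. Galactose need not, so you might report too small a motif.

Seeing only sialic acid does not establish that it is enough. A required galactose can account for about 30% of the interface while even its linkage proton stays quiet. Here you can keep the assay and change the ligands. Bring the parent, 6′-sialyllactose and α-methyl sialoside, for runs at 1–2 mM with 25–50 µM protein. Three positives mean that sialic acid suffices, whereas binding by the parent alone points to galactose and its linkage.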